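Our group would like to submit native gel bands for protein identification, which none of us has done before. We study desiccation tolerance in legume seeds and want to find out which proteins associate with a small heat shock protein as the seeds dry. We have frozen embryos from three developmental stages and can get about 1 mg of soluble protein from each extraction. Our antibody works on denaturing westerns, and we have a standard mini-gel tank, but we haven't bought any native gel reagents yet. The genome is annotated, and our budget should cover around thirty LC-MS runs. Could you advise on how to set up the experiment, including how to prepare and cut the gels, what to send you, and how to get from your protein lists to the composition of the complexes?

I'd locate the complexes by native western, then submit matching slices. I can't receive samples, so agree on submission details with a proteomics facility first.

Buy precast 4 to 16% blue native gels that fit your tank, their buffers, Coomassie G-250 and native markers. Extract cold in 50 mM Bis-Tris pH 7, 50 mM NaCl, 10% glycerol and protease inhibitors. Spin at 20,000 g for 20 minutes, avoid the fat layer, and load 20 to 30 micrograms unheated. Blot one lane and stain its neighbor with colloidal Coomassie. If the blot is weak, soak the gel in 0.1% SDS before transfer.

Three stages, three biological replicates and three slices use 27 runs, leaving three for a pilot. Cut the antibody-positive band and a slice on either side, at identical positions throughout, using gloves and clean blades. Send them chilled in separate tubes with a gel image and your protein FASTA, requesting tryptic digestion and label-free quantification.

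Keep proteins with two unique peptides at 1% FDR, then rank those that reproducibly peak with your heat shock protein and follow it across stages. Expect abundant storage proteins as background.

Don't infer composition by adding masses to fit the band. Small heat shock proteins oligomerize by themselves, and disordered proteins, including many seed LEA proteins, may slow a complex or enter the slice as separate oligomers. This varies with protein and gel system, so check by running recombinant heat shock protein and your best candidates, alone and mixed, beside the extract.

Comigration only gives candidates, so confirm them by co-immunoprecipitation or an antibody supershift. If the western shows a broad smear and your antibody immunoprecipitates, spend the runs on pulldowns with IgG controls instead.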